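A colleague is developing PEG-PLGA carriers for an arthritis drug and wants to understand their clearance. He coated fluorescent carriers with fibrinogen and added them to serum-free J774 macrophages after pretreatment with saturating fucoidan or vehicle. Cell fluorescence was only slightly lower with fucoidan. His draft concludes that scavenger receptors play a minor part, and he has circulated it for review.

The conclusion needs an uncoated comparison. Saturating fucoidan can stimulate bare polymersome uptake in serum-free RAW 264.7 cells, and similar stimulation here could cancel much of a real blockade. Whether your cells and carriers behave this way is unknown. Repeat the assay with uncoated and coated carriers side by side, without serum. Calculate each one's background-subtracted fucoidan-to-vehicle ratio per replicate, and test the coating-by-treatment interaction on log fluorescence. If uncoated uptake climbs, your small decrease may understate the receptors' role. If it stays level, your interpretation is better supported.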